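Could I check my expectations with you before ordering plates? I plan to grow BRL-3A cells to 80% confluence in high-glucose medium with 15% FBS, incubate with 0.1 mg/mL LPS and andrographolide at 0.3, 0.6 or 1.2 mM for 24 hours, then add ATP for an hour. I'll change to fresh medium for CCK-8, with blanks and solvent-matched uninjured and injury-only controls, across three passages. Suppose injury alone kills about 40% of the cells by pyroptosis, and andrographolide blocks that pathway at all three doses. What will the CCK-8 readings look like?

Let's follow one cell from the moment we dose it. Andrographolide enters readily and reacts with thiols, so within the first hours our cell is losing glutathione and having its proteins modified. Protective effects usually appear at roughly 1 to 30 µM, and many lines lose viability at tens to around a hundred micromolar. We are giving 300 to 1,200 µM for a full day.

Could the cell escape? Serum binds some drug, and some will probably precipitate, but we would need roughly a tenfold drop in exposure even at the lowest dose, which is unlikely. By the time ATP arrives, our cell is probably rounded and dying by apoptosis or necrosis, so blocking pyroptosis cannot save it. The medium change then removes it, and any survivors reduce CCK-8 poorly.

With uninjured wells at 100%, we should expect injury alone near 60% and the treated wells below that, probably far below, approaching blank at the higher doses. Protection would look like harm. Before ordering for the full experiment, let's run andrographolide alone from about 1 to 300 µM for 24 hours with matched solvent, then test rescue at doses that preserve about 90% of the signal.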